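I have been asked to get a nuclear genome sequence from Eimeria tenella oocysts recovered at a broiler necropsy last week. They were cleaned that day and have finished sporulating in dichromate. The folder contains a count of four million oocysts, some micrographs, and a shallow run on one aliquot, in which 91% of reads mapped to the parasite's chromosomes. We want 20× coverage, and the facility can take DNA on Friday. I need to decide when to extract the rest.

Oocysts this young often give almost no parasite reads, probably because host and bacterial DNA survives cleaning. When that happens, about five weeks in dichromate at room temperature can help greatly. But this batch already maps at 91%, so there is hardly any foreign DNA for storage to remove. I will wash out the dichromate, break the oocysts with glass beads and extract in time for Friday. For 20× across 53 Mb, at that mapped fraction and 150 bases per trimmed read, I need about eight million reads.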